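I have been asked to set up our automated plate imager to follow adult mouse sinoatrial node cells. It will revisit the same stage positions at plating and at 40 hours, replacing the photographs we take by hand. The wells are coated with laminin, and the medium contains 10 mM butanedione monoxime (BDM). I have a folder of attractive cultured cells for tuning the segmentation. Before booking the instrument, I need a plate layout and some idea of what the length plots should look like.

The usual approach would be to tune on those pictures and expect flat plots, but that would teach the software to ignore deterioration. In BDM, cells shorten and round up by 40 hours, much as they do without an uncoupler. A few still look fresh, and those get photographed.

I will therefore culture in 20 µM (S)-nitro-blebbistatin, which should preserve both length and spindle fraction. My fallback, about 6.5 µM ordinary blebbistatin, preserves length with a small loss of spindles. Each isolation will also supply BDM and unsupplemented wells.

Stage positions must be random, and segmentation must accept rounded cells. At both times I need 100 × elongated cells / all cells, plus cells per field to catch detachment. I will also export midline lengths, noting whether rounded cells are included, and plot from zero.

The evidence is thin and results differ between labs, so I will check the pattern with about three pilot isolations. The decline in BDM and its variability will then set the size of the full run.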